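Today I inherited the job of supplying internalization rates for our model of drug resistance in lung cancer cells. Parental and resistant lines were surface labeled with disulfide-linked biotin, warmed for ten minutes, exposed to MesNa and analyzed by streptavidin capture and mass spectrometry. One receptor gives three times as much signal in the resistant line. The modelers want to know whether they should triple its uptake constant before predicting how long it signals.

I cannot turn that ratio into a rate yet. Any biotin left outside after stripping reaches the beads too, and a short incubation leaves little true uptake to outweigh it. With internalized fraction f and surviving surface fraction r, the false share is r(1 − f) / [f + r(1 − f)]. If both are 2%, half my signal never entered the cell.

For each line, I will measure r in never-warmed, stripped cells and f in warmed, stripped cells minus that background, both relative to unstripped totals. If the false share could change the prediction, I will rerun with 25–50 µg/mL free streptavidin on the stripped, intact cells for 30 minutes on ice. Five washes before lysis should keep it from hiding the internal pool. Experience differs among labs, so I must see the control fall to unlabeled levels with intracellular staining preserved.

Then I will subtract matching never-warmed peptide areas before taking ratios. I also need each line's surface pool, because three times as much receptor could explain everything without faster uptake.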